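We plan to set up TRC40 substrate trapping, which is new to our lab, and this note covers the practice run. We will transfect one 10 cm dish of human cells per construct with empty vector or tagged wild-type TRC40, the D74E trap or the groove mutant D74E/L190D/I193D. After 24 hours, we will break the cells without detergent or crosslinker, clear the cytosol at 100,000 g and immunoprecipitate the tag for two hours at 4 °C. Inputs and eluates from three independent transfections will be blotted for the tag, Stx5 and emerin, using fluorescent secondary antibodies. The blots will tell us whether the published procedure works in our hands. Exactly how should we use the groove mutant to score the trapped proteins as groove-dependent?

What should the groove mutant be compared with? Its partner is D74E, because those two differ only in the groove. Empty vector defines background, and wild type shows whether blocking ATP hydrolysis improves capture.

Can I simply call a weaker band groove-dependent? Not safely, because two added charges could reduce TRC40's expression or solubility. If the mutant yielded a quarter as much bait, unchanged binding would give a quarter as much Stx5, an apparent 75% loss. That figure is only an illustration, but equal transfections don't guarantee equal bait. The fluorescent tag blot lets me correct for this.

Should I also divide by the client in the input? I wouldn't. These inputs are membrane-free cytosol, where Stx5 and emerin may accumulate precisely because the trap holds them. Dividing by that signal could cancel the effect I want to measure.

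Could the procedure mislead me otherwise? There is no detergent to strip clients from the groove, and the spin removes most membrane-inserted protein. Binding could decay over two hours, but recovery with D74E tests that directly. Mutant subunits might pair with endogenous TRC40, so I wouldn't demand zero binding.

How, then, would I score it? For each transfection, I would subtract the empty-vector signal from each eluted client band and divide by the tag signal in the same lane. I would then express the groove mutant's ratio as a fraction of D74E's. A client counts as groove-dependent if D74E captures it clearly above background and that fraction is low in all three transfections, with one half as a reasonable preset cutoff.

I am fairly confident that both clients will pass. My one precaution is to rerun the eluates at matched bait loading, within the linear range, if mutant recovery is much lower, since a band lost below detection cannot be rescued by division.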